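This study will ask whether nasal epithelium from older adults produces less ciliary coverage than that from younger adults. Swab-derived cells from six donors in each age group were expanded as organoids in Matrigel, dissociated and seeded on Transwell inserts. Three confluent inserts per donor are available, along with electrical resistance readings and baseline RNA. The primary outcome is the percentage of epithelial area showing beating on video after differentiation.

Cultures will proceed directly to standard air–liquid interface differentiation. Poor ciliation linked to a missing lumen is a concern when nasal organoids remain embedded as solid spheres, with their cilia-bearing side facing inward. Four days without growth factors may open such spheres, though support is qualitative and inconsistent between laboratories, so anyone using that format should include a direct-switch control. Here the cells form monolayers with an exposed apical surface, and no lumen-opening stage is needed.

Apical medium will be removed, and complete PneumaCult-ALI will be supplied from below every other day. At 28 days after airlift, inserts will be rinsed of mucus and filmed at 37°C in five predetermined positions. Motionless fields will be retained.

An analyst blinded to age will calculate beating area divided by total imaged area. Values will be averaged within inserts and then within donors. The age groups will be compared by Welch's t-test on donor means, reporting the difference and its 95% confidence interval. Increased FOXJ1 and SNTN expression over baseline will confirm differentiation. Conclusions will apply to monolayers only.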